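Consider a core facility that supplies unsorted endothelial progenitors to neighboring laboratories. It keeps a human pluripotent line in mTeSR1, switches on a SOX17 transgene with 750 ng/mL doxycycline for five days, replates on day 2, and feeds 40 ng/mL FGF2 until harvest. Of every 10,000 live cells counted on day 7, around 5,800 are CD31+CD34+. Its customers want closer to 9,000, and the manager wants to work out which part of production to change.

The measured fraction is the end product of a chain: cells are grown, SOX17 is switched on, the cells are replated, and FGF2 helps them acquire CD31. A shortfall at any stage lowers the same final number.

Work backward through that chain. The response to FGF2 flattens near 25 ng/mL, so exceeding 40 should add little. Replating is in place, and doxycycline meets the required dose and duration. What remains unexamined is the population that receives these signals.

That population has been shaped by its maintenance medium. Although the medium is removed on day 0, it can alter final purity by something like thirty percentage points, with albumin-free E8 giving better conversion than mTeSR1. Albumin is only a suspect, since other ingredients also differ. It follows that production should change upstream of induction.

1. Thaw with overnight Y-27632, allowing recovery in the old medium if needed.
2. Grow the cells in E8 for several passages before banking or converting. Start with three, as the minimum is unknown.
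3. Begin induction in Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, for no less than four to five days.
4. Dissociate on day 2 and reseed more sparsely.
5. Provide 25–50 ng/mL FGF2 from then until collection.
6. Choose the collection day by measuring CD31/CD34 co-staining and VE-cadherin across days 5–8, with no-doxycycline and no-FGF2 controls. CD34 and VE-cadherin can appear without CD31, so they alone overstate success.
7. Verify acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. Customers expanding the cells should use EGM-2 with SB431542 and expect CD34 to decline.

The medium effect is known from just one embryonic line, and some lines convert well without reported adaptation. To isolate it here, the facility should run E8 and mTeSR1 cultures together, holding induction and harvest day constant.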